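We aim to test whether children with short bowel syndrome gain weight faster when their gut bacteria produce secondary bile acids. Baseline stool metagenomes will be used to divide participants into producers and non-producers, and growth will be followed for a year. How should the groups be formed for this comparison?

Grouping will not rest on baiA, baiB, baiCD, baiF and baiH, which these children's stools yield even with almost no secondary bile acids. Counting them would put non-producers in the producer group and blur any growth difference.

We will compare each gene with fecal bile acids in a subset containing non-producers, trying baiE first as the classifier. Neither baiG nor baiI will be mandatory, though both add support. Diverse references will limit missed carriers, without relaxed thresholds that can admit baiE-like genes outside complete operons. Growth will be compared once the grouping agrees with the chemistry.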